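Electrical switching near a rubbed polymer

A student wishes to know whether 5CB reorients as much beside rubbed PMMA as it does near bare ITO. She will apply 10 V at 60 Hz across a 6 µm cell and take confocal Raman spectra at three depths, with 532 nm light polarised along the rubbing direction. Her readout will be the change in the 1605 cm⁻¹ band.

Uncorrected off/on ratios will be much higher near the PMMA, as if the anchoring differed. Most of this gap arises because switching changes the amount of signal collected. To remove it, divide the 1605 cm⁻¹ intensity S in each spectrum by the intensity N at 625 cm⁻¹, a band insensitive to in-plane polarisation, though not necessarily to tilt. Then form R = (S_off/N_off)/(S_on/N_on) at each resolved depth. The gap largely vanishes. Conclude that the molecules reorient differently only if a difference persists in R and is larger than the measurement noise.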